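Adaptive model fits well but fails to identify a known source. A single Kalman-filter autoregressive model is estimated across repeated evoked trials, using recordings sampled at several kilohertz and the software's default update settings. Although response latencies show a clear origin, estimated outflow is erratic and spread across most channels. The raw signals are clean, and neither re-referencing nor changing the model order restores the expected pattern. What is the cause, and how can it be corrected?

The likeliest cause is fitting all trials jointly at a high sampling rate. Joint fitting makes the Kalman filter adapt faster, so with many lags and a default update coefficient it can chase noise. Neighbouring samples are also nearly identical, so each channel predicts itself well. A good fit therefore says little about direction.

I would correct it in this order:

- Fit trials separately and average their connectivity, which suppresses spurious links but delays peaks somewhat. For a General Linear Kalman Filter near 2000 Hz, start both adaptation constants at 0.02 to 0.05. Choose an order that spans the conduction delays.
- If timing is crucial and the delays are known, keep joint fitting but downsample with anti-alias filtering to about 500 Hz, keeping the sample interval shorter than those delays. Reduce the order proportionally. A less certain alternative is the full rate with constants near 0.001, sacrificing speed.
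- Sweep the update coefficient logarithmically, initially from 0.00001 to 0.1, since scaling differs between implementations. Jagged, widespread outflow suggests adaptation is too fast, while smeared, late peaks suggest it is too slow.
- Check that trials enter as aligned repetitions, because concatenation creates false transitions. Allow enough baseline for the filter to settle.
- Check channel scaling and normalisation. Column-normalised partial directed coherence can obscure a dominant sender, so compare a row-normalised version.

Choose final settings using simulations and split-half agreement, so that you aren't tuning toward the expected answer. If outflow stays erratic, use short sliding windows pooled across trials.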